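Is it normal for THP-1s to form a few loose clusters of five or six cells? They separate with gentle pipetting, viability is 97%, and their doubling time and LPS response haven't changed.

Yes, a few loose clusters are normal for THP-1s, and with 97% viability and unchanged growth and LPS response, yours sound healthy. Carry on as usual, keeping them at roughly 200,000 to 800,000 cells per ml and pipetting gently before counting or plating. I'd only look further if the clumps became large and hard to disperse, many cells began sticking and spreading, or growth or viability fell.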